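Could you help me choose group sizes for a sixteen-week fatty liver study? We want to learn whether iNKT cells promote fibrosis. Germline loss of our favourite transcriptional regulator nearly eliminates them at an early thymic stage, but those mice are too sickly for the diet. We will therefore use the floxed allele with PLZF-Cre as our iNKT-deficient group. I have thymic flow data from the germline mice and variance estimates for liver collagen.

Most people would take the germline depletion, infer a collagen difference and put it into a power calculator. Yet your conditional mice might have a full complement of iNKT cells, in which case no group size would test their absence. PLZF-Cre can excise slowly and partially, leaving enough protein to get cells past an early requirement.

Before ordering diet, count thymic and liver iNKT cells in a few conditional mice, littermates and young germline mutants. Genotype sorted cells at every thymic stage, noting whether deleted cells accumulate or give way to escapees. Most importantly, stain the regulator and compute (deleted-cell intensity − background) / (same-stage control intensity − background). Expect the germline block only if most cells lose it before the affected stage. A reduced target gene is no substitute for cell counts.

If liver iNKT cells really are depleted, use about 16 × (standard deviation / smallest meaningful collagen difference)² mice per group, for 80% power at two-sided 5% significance. If they persist, switch to a validated deficient strain, such as Traj18 knockouts, and size that comparison instead.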